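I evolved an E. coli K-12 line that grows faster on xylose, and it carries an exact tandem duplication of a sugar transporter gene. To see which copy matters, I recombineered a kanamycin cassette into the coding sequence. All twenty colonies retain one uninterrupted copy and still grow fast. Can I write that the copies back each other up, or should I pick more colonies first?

Picking more colonies assumes that both knockouts turn up reasonably often. Even with identical targets, one may never appear, and it could be the one that slows growth.

Assign your existing insertions first. Amplify from beyond the cassette site to unique upstream DNA for the first copy, and to the duplication junction for the second, confirming that both copies remain. Compare growth if you have both mutants. Otherwise, call only the disrupted copy dispensable, and examine the other with an upstream-region reporter. A position-specific homology arm may deliver the missing knockout, though success is uncertain.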